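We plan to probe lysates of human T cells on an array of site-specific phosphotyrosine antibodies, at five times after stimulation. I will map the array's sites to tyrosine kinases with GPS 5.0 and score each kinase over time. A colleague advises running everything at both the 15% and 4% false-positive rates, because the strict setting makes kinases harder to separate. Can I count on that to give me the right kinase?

No, but do run both. Your colleague is right that GPS 5.0's human tyrosine kinase sets overlap more at 4%, and this holds for arrays because it comes from the predictions. Adding 15% gives you more distinct sets, at the price of extra false positives. Whether it is any better at finding the true kinase is unproven.

Score the time course at each cutoff, show the results together, and check which array spots drive each hit. Wherever several kinases draw on the same spots, keep every one as a candidate.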